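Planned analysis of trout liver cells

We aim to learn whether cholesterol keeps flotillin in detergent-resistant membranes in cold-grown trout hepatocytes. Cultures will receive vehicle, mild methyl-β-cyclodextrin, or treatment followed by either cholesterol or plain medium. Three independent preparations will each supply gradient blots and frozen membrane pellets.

Before interpreting the blots, we will quantify cholesterol, phosphatidylcholine and sphingolipids per milligram of membrane protein in every group, scoring depletion as 1 − treated/vehicle. Mild exposure can dislodge proteins and cut the latter two classes' shares while overall cholesterol seems untouched, yet cholesterol loading can still restore flotation. Consequently, neither reversal nor cholesterol measurement alone identifies the extracted material.

Attribution to cholesterol will require its selective loss and its return to baseline together with flotillin. Evidence from other systems is inconsistent, so check each trout preparation before assigning a cause.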